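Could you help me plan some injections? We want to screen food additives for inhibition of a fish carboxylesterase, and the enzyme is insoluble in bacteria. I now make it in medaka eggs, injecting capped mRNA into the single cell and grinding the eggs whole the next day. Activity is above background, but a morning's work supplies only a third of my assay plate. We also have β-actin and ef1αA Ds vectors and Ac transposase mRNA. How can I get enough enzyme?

Move the gene into the ef1αA vector and inject it into the yolk. Expect roughly 3.5 times the activity that this plasmid gives in the cytoplasm. You need both changes, because your three options perform about equally in the cytoplasm, and only ef1αA gains much in yolk. People aim for the cell because material crosses poorly from yolk to embryo, but your homogenate also collects enzyme made outside the embryo.

1. Mix 10 ng/µL plasmid with 100 ng/µL Ac mRNA.
2. Deliver 2–4 nL into the yolk at the one-cell stage. Inject a quarter more eggs, since only about two thirds will survive.
3. Keep them at 28°C and harvest after one day, before activity declines.
4. Grind them with their yolk, starting at 40 eggs per 50 µL of buffer, and assay the cleared supernatant against uninjected eggs.

The size of the gain rests on limited reporter evidence. Before screening, try your constructs at both sites and compare esterase activity per unit of total protein.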